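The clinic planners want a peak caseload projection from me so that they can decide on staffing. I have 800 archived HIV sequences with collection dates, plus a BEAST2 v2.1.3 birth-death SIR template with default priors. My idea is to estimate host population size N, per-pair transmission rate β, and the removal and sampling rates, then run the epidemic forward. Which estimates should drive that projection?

Peak height depends heavily on N, which is where this template worries me. Its version and priors overstate N about fivefold on idealized simulated epidemics and typically understate β about tenfold, with chains that converge normally. Labs don't all see the same thing, so I'll try the template on several simulated archives like ours whose true values I know.

For N and β I'll use approximate Bayesian computation with a tree-shape kernel. Each step will compare our rooted, time-scaled maximum-likelihood tree with ten simulated trees randomly cut to 800 tips, all ladderized and scaled to a mean branch length of one. The average normalized subset-tree kernel score will guide acceptance over about 10,000 steps.

Can I promise the planners that this works? Its much better recovery of both parameters is solid for simulations. Accuracy on real sequences isn't established, and a disagreement with BEAST2 on our archive wouldn't identify the winner. I'll hand over a range of peaks built from the tree-shape intervals and BEAST2's removal and sampling rates.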